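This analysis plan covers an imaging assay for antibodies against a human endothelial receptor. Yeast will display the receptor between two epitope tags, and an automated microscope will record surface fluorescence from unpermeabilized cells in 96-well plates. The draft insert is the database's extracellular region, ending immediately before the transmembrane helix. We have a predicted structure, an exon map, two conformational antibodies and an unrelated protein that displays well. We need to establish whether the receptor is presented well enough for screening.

The primary analysis will compare construct boundaries. An extracellular annotation describes topology, so it can include a hydrophobic stretch beyond the fold. About a dozen such residues can strongly lower both tag signals and nearly abolish conformational binding, as can a retained native signal peptide. Imaging the draft construct alone could therefore lead us to reject a usable receptor. The evidence comes from one protein, and the proposed cause, aggregation and retention inside the cell, is untested, so we will measure the effect for our target.

1. We will flag hydrophobic segments outside the predicted fold at both ends, taking exon junctions as candidate cuts. Structural cysteines and required epitopes will stay. The native signal peptide will be omitted because the vector supplies one.

2. Constructs with and without each flagged segment will undergo three independent inductions.

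3. We will stain the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibody epitopes for folding. Exposures will be fixed using the unrelated protein, since untrimmed constructs may be barely visible. Cells will be outlined in brightfield so that dim ones are counted.

4. For each stain, we will calculate R = geometric mean cell fluorescence of the construct / geometric mean of the trimmed construct. Low R for both tags indicates poorer display. Still lower antibody ratios suggest poorer folding too. A low C-terminal ratio alone suggests truncation.

5. We will heat displaying cells for ten minutes at temperatures from 45 to 75 °C, cool them and stain them. Binding should fall if the antibodies report folding.

6. The construct with the best conformational binding and display will advance.

If trimming restores tags but binding stays weak, we will mutagenize the trimmed gene at about three nucleotide changes per copy and sort for binding relative to display. Hits will be checked with an antibody unused in sorting, a heat denaturation curve and size-exclusion chromatography of soluble protein.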